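When two behaviours raise one score, an excess of either looks the same. Psychologists often count choices of the less valuable option as exploration. After rewards switch, however, that option is usually the old favourite, so habit earns exploration points. Keeping only late trials seems a safeguard, but the habit outlasts it.

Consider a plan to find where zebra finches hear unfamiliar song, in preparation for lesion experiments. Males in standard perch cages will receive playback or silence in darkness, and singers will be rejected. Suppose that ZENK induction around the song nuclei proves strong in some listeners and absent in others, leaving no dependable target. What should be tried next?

Hopping can contribute to ZENK as habit contributes to the exploration score, and darkness, like waiting for late trials, fails to remove it. Half or more of listeners may hop, inducing the gene in just these regions. Merely averaging more birds could make a movement area look reliably auditory.

Instead, repeat under infrared video and let measured stillness govern inclusion. Count hops, steps and wing movements blind, including the hour before playback. Derive a cutoff from resting controls before inspecting sections, and hold both groups to it. Divide the desired sample by the fraction qualifying in a pilot, expecting roughly twelve or more birds for six listeners. Select targets only where awake, still listeners exceed still controls.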